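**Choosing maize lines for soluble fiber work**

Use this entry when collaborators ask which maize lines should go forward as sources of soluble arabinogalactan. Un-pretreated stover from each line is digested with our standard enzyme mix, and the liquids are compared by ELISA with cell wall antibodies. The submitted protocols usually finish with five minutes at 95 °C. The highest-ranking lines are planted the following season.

A ranking from heated digests could reject good lines, because heat can strip out much of the arabinogalactan signal, probably through protein precipitation.

1. Ice the digests for 5 minutes to slow the enzymes.
2. Centrifuge at 4,000 × g for 15 minutes at 4 °C, then filter, to remove solids.
3. Snap-freeze aliquots and store at −80 °C, because the enzymes survive chilling.
4. Rank at one dilution to preserve differences in release.
5. Permit heating only if heated and unheated no-enzyme controls agree, since the limited evidence provides no correction factor.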